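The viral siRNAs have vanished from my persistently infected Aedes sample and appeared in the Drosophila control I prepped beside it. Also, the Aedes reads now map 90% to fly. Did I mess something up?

The two samples were almost certainly swapped. The host reads and viral siRNAs have both turned up under the wrong name, which neither loss of infection nor a little cross-contamination would explain.

To confirm, map both libraries against a combined Aedes and Drosophila reference. If the supposed fly control is mostly mosquito, it's a reciprocal swap. Then look for where it happened:

- Check the sample sheet and file names against the indexes in your notebook first. If the error is there, correct it and rerun the analysis.
- If the records agree, tubes or index primers were probably switched at the bench. A species-specific RT-PCR on the leftover RNA will show whether that happened before library prep.
- If either library contains substantial reads unique to each species, material was mixed. Check the cultures by species-specific PCR and prepare both libraries again.

With a clean swap, the data should be usable, because the host reads identify each sample independently of your viral result. Relabel them, keep the original files and record the correction. Check the rest of the batch too, since a swap between two Aedes samples wouldn't show up this way, and remake any library whose identity remains uncertain.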